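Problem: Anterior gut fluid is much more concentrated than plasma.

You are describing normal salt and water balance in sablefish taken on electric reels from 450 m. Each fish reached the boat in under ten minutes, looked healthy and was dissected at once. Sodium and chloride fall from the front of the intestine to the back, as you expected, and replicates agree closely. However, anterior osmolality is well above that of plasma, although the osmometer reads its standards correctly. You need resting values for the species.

Likely cause: Seawater was probably driven into the gut as the fish were reeled up. A short ascent can be enough, and lacking a swim bladder is no protection. Seawater has more NaCl and less Mg²⁺ than intestinal fluid, so its entry at the front imitates absorption along the gut. Faster dissection cannot undo this, and fish caught alike can all share the same error.

Remedy: Measure resting values in recovered fish.

1. On the next trip, put most of the catch directly into aerated seawater chilled to bottom temperature. Dissect the remainder aboard for comparison.
2. Keep the live fish quiet at that temperature for roughly nine days to seven weeks. The shortest adequate period is unknown, so spread out the sampling dates and confirm that values level off.
3. Stop feeding and handling at least four days before sampling. Note gut contents in both groups, since wild fish may have just eaten.
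4. Draw blood, euthanise, and drain each intestinal segment separately. Remove solids and use identical processing throughout.
5. Test group, segment and their interaction, with fish as a random effect. A gradient confined to deck fish should not be read as resting absorption.

Verification: Gut and plasma osmolalities should nearly agree in each recovered fish. An anterior excess around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, points to intrusion. Estimate the rough seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Remaining doubts: Tanks are at surface pressure, so a real depth effect is still possible. To probe capture stress, chase some recovered fish through progressively warmer water for the length of an ascent. This omits dragging and its effect on gut fluid is untested, so collect that fluid along with plasma if numbers permit.

If the fish cannot be kept alive, label your measurements as post-capture values.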